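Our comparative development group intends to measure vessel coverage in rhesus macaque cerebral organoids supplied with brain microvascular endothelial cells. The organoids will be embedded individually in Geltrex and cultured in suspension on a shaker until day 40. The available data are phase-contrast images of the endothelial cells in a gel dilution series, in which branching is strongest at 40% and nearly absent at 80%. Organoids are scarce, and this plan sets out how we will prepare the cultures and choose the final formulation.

We will begin at 80% Geltrex. The dilution series shows how cells behave within gel, but an embedding droplet only carries them temporarily. Its degradation and the organoid's growth bring them onto the tissue, where they can form networks even if they made none in gel alone. Following the series would also ignore durability, since 60% droplets are easily broken during collection and shaking.

1. On day 8, we will suspend endothelial cells at 10 million per mL in cold endothelial medium. Mixing 5 µL with 20 µL of Geltrex on ice gives 50,000 cells per organoid. Cells will go in before gelation, because seeding onto set gel gives less stable networks.
2. We will also prepare 70% and 90% mixtures, adjusting the suspension to retain 2,000 cells per µL in each 25 µL droplet.
3. Organoids will be embedded on dimpled Parafilm, held at 37°C for 30 minutes, and rinsed gently into anti-adherence-treated six-well plates.
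4. Cultures will receive one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF. After three static days in the expansion mixture, they will move to the maturation mixture at about 85 rpm, adjusted for our shaker. Medium will be replaced every three to four days until day 40.
5. We will count intact droplets after transfer and at each feed, and follow droplet area. Denser gel is expected to deliver cells later.
6. We will quantify CD31-positive coverage, junction density and free ends on the organoids, and verify inward growth in sections.
7. We will retain 80% if it gives adequate networks and manageable droplets. A lower concentration will be adopted only if networks fall short and its droplets survive.

The starting recipe has a narrow evidence base in human cultures, so this check is needed for our species and lot. These measurements will not establish perfusion or barrier tightness, and inflammatory responses would require separate validation.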